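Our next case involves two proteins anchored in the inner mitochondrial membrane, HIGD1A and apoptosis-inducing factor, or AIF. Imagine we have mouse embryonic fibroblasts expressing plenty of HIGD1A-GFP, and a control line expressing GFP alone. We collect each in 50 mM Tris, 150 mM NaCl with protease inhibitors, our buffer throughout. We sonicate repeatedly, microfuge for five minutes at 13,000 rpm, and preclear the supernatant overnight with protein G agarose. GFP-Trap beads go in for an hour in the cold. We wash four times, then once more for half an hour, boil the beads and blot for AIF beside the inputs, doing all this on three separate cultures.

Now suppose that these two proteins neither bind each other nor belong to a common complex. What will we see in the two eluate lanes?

I first want to know what physical state the bait is in when it meets the beads. The buffer contains no detergent at any step. Sonication breaks mitochondria, but it does not dissolve their inner membrane, which reseals into small vesicles carrying many unrelated proteins. HIGD1A-GFP and AIF will therefore sometimes share a piece of membrane without ever touching.

Would the spin remove those pieces? Five minutes in a microfuge pellets intact mitochondria and large debris, but small vesicles need something like 100,000 g for much longer. Plenty will remain. Preclearing removes material that sticks to agarose, and detergent-free washes, however long, will not pull an anchored protein out of a bilayer. Any vesicle with exposed GFP can be captured whole. Some will have their tags facing inward and some will lack AIF, but with plentiful bait and repeated sonication, I doubt that would reduce recovery below what a blot detects.

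Next I ask whether the control cancels this background. GFP alone is soluble, so it accounts for AIF sticking to the tag or beads, which is probably slight after these washes. It brings no inner membrane with it. The two baits thus differ in membrane anchoring as well as in any ability to bind AIF, and all three cultures will reproduce that difference.

I expect an AIF band in the HIGD1A-GFP eluate and little or none in the GFP eluate, with AIF in both inputs. It will look like a specific interaction even though none exists. To make the test informative, I would solubilise with roughly 1% digitonin or dodecyl maltoside, clear at about 100,000 g and keep detergent in the washes. I would also use an unrelated GFP-tagged inner membrane protein as the control and probe the eluates for an unrelated inner membrane resident. Under those conditions, the AIF band should fall to background.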